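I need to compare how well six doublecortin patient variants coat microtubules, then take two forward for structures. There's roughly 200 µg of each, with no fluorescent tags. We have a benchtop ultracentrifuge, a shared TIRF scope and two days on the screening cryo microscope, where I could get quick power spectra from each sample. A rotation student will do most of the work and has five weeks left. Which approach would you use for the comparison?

I'd use co-sedimentation. It needs no labels, gives affinity and saturation, and is easily learned in a week.

1. In week one, establish the assay with wild type. Pre-spin each protein, since aggregates mimic binding.
2. Mix 2 µM taxol-stabilized tubulin with 0.25, 0.5, 1, 2, 4 and 8 µM doublecortin in 40 µL of BRB80 with 1 mM DTT and 10 µM taxol, matching salt throughout. Triplicates use about 75 µg per variant.
3. Incubate for 20 minutes, then spin through a warm 40% glycerol cushion containing taxol at 100,000 g for 15 minutes at 25°C. Always include wild type and controls without microtubules.
4. Quantify pellets and supernatants on Coomassie gels and plot bound against free, finishing by week four. Check early that your gel separates doublecortin from tubulin, as they run close together.
5. Spend the cryo days on wild type and the three most interesting variants that still approach saturation, then pick two.

Doublecortin prefers 13-protofilament microtubules, so retest apparent non-binders by co-polymerizing them with tubulin without taxol, which is also how I'd prepare the grids.

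TIRF is better if cooperativity or end recognition is the question, but needs labeling or competition against fluorescent wild type. Power spectra confirm ordered binding, which helps in picking the final two. I wouldn't rank coating by them, since they vary too much with ice and filament number, and a weak 8 nm line can mean either sparse or disordered binding.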